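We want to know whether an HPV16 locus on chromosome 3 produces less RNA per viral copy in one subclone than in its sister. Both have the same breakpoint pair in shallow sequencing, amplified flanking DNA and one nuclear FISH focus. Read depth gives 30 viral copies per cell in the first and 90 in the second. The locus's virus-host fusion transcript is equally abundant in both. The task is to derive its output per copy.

Viral depth counts every template, so total copies are N = A + V, where A alternate with host DNA and V form virus-only arrays. Such arrays contribute only two host junctions each and can share a FISH focus, so V may be large yet unseen.

After excluding episomes with a non-cutter Southern blot, cut once per viral genome. A yields junction bands, while V yields 7.9 kb bands. The junction share of viral signal is therefore f ≈ A/N. Check A by fiber-FISH with viral and flanking probes.

For fusion RNA abundance R, output per copy is R/(fN). Using R/N suggests threefold repression, which could merely reflect copies elsewhere.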